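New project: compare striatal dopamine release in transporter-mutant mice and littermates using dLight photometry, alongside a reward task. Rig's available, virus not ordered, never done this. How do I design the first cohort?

Start with a pilot of three or four wild types to establish targeting and signal, then run about 10 to 12 mice per genotype, allowing for losing a fifth to misses and implant failures. Use littermates of both sexes from several litters, interleave surgeries, and work blind. That will detect only large effects, so refine the numbers using the pilot's variability.

Assuming this is the dopamine transporter, the main trap is that photometry reflects both release and clearance. Raised baseline dopamine can also shrink ΔF/F, and amplitude varies with expression and placement. I'd make decay time and within-mouse contrasts, such as rewarded versus omitted trials, the primary measures. For a claim about release itself, add slice voltammetry.

Order AAV5 or AAV9 hSyn-dLight1.2 now, or the lower affinity dLight1.3b if you expect very high dopamine. Choose one site, with accumbens core the usual choice for reward learning. Start around AP +1.3, ML 1.2 and DV −4.2 mm from bregma, inject 300 to 500 nL at 100 nL/min, and implant a 400 µm fibre 0.1 to 0.2 mm above. Practise with dye first, and allow three to four weeks for expression.

Record with 465 and 405 nm excitation at roughly 20 to 40 µW, sending task events as TTL pulses. Inspect both raw channels, because 405 is an imperfect control for dLight.

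Keep the task Pavlovian. Habituate to tethering, restrict to about 90% body weight, and run around ten daily sessions of 40 trials, with a five second cue predicting sucrose and variable intervals averaging a minute. Then add omissions and unexpected rewards. Record licks and video, since mutants may move or learn differently.

Treat the mouse as the statistical unit, avoid relying only on z-scores, which can hide genotype differences, and verify every placement against exclusion rules set beforehand. Start breeding and check your animal approval now, as both usually take longer than the virus.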